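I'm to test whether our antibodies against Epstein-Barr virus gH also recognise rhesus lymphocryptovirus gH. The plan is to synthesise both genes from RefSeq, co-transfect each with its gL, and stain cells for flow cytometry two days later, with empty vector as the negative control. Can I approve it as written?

I'd be letting one database entry stand for the real protein. Synthesis reproduces whatever the entry says, mistakes included, and confirming the insert only proves that the copying worked.

That matters here because the rhesus reference has a probable assembly error near residue 614. The frame survives, but a cysteine is lost and expression falls severely. Cells with little antigen would stain dimly, and I could dismiss a cross-reactive antibody as specific to the human virus. Neither close homology nor a shared vector would protect me.

So I'll amend the order to use rhesus gH from the long-read resequenced genome. First I'll align both versions with several homologues and inspect every difference, confirming that my design has the conserved cysteine. The Epstein-Barr entry gets an independent comparison too. Since correction needn't make expression equal, I'll give both proteins the same tag and measure their levels before interpreting the staining.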